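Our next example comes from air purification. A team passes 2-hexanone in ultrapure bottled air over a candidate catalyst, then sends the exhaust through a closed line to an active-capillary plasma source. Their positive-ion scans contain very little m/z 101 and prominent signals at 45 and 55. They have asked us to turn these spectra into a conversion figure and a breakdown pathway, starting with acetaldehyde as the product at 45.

Humidify the gas between the reactor and the source, and measure again before calculating anything. The source itself could be making those supposed products.

Why? With only traces of water, the leading reagent can be m/z 29, probably N₂H⁺. It still transfers a proton, so don't expect a simple switch to NO⁺ adducts. The energy released is the difference in proton affinities, about 840 minus 494, or nearly 350 kJ/mol. Unreacted hexanone falls apart into 45 and 55, much as its MH⁺ would in a collision cell. An inactive catalyst could therefore look excellent.

So make about three quarters of the source's inlet flow from air bubbled through pure water. Wait at least eight minutes and keep the humidity steady. Calibrate using 101 and its hydrate, then calculate conversion as one minus the outlet concentration divided by the feed concentration.

The ion chemistry is inferred from a narrow set of compounds, so also run the dry feed with the catalyst bypassed. Whatever 45 and 55 appear then cannot be credited to the catalyst.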